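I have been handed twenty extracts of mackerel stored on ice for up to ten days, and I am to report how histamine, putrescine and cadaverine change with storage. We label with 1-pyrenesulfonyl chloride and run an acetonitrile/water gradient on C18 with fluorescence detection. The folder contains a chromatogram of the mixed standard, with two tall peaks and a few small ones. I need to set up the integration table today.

My instinct is to assign one window per amine. That suits putrescine and cadaverine, but fully labelled histamine can give three widely spaced peaks with the same doubly labelled mass, probably isomers. All three show excimer emission, so those small peaks may be my analyte. Choosing one would lose signal and bias the storage curve if its share varied.

The evidence for this pattern is limited, so I will inject each amine alone at several concentrations, alongside a reagent blank. Exciting at 350 nm and reading at 486 nm, I will search the entire run for peaks that are absent from the blank, grow with concentration and show the excimer band.

I expect two histamine peaks before putrescine and one just after cadaverine. That last one could inflate cadaverine, so I will adjust the gradient until their resolution reaches 1.5. Then my table will sum every confirmed histamine area, in standards and extracts alike.

Fish matrix can lower the response severalfold. If spiked and pure calibration slopes differ, I will need fresh portions for standard addition before extraction, plus independent spikes to check recovery.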